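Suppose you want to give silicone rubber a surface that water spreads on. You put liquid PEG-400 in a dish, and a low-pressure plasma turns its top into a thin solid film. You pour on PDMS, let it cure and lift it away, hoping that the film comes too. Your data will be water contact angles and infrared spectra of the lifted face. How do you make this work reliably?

Most of you will reach for the plasma controls, reasoning that the liquid underneath is just a spectator. Yet its depth largely decides whether you get angles below 20° or the 115° of bare silicone.

Picture the film as a corrugated roof whose valleys dip a few tens of micrometres. With 20–30 μm of liquid, those valleys can sit on the dish and take the load. Beyond about 50 μm, they are afloat, and the film probably breaks up. A single millilitre in a nine-centimetre dish is already about six times too much.

So you flood, drain and weigh. Activate the bare dish with argon and oxygen plasma, and take its weight. Flood it with about 0.1 g of PEG per square centimetre. Turn it to face downward at about 35°, and leave it under vacuum for an hour, which also removes dissolved gas. Now weigh again. Divide the grams retained by the density, 1.123 g/cm³, and by the floor area in square centimetres, then multiply by 10,000. That gives micrometres, somewhat overstated if the walls are wet. Change the draining time until you retain 2.2–3.4 mg per square centimetre.

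Now you may think about plasma. Argon with oxygen gives patchy films, so for uniformity use argon, then about 200 nm of ethylene plasma polymer, then argon. Look before you pour: you want a continuous matte surface, and clear regions call for more draining next time. Cast, cure, peel and rinse. Place droplets in several places, and seek the PEG bands around 2860 and 3100–3650 cm⁻¹. Expect good wetting for a week or more, with partial loss over months.

Our roof picture is deduced from wrinkle heights, and few conditions have been explored. With another liquid or coating, find your own limit by working upward from a depth below half the wrinkle height.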